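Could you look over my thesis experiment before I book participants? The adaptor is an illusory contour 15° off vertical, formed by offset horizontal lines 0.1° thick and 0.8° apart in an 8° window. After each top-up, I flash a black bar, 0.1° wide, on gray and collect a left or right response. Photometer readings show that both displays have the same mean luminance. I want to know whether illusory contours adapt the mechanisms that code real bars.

Your adapting window is full of lines, while your test window has none behind the bar. Aftereffects weaken across that kind of change, whatever the photometer says, so you could miss real transfer.

1. Make your main test a bar on top of continuous horizontal lines, 0.1° thick and 0.8° apart, positioned halfway between the adapting lines. Keep the luminances and the 8° window. This is the essential change.
2. Add a version with a 0.5° clear strip around the bar to control for crossings. Jitter the line ends by up to 0.3° so that no edge appears.
3. Use gray and short vertical lines as mismatched comparisons at equal mean luminance. Scatter the vertical lines' positions, and match their total length to step 2.
4. For each display, subtract unadapted from adapted apparent vertical, counterbalancing the adaptation blocks.
5. Compare matched with mismatched shifts within participants, including bar-to-bar adaptation as a reference.

Expect transfer to stay well below that reference. The benefit of matching rests on few observers, so pilot its size before settling your bookings.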